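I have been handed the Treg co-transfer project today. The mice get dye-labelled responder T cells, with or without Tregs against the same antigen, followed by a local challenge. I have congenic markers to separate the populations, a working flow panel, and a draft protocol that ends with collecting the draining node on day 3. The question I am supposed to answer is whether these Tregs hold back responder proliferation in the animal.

Above all, I need to replace that single harvest with consecutive days, reading node, spleen and challenged tissue together. Control responders divide and leave, whereas Tregs seem to keep them in place. Tregs may also start dividing about a day later, so retention could dominate early. I could see a fuller node with more diluted dye and wrongly report that the Tregs helped the response.

I'll pencil in days 3, 4 and 5, then adjust after running responders alone. The window must catch early division, arrival in the spleen and the node beginning to empty. At three to five mice per group per day, I need at least 18 to 30 for the main comparison.

From each mouse I'll take those three sites plus a non-draining node. I want absolute responder counts, so I need beads and a gate that excludes the transferred Tregs.

Next I'll lay out dye profiles by day and site. With Nᵢ cells in generation i, my expansion index is ΣNᵢ/Σ(Nᵢ/2ⁱ). It is blind to departed cells too, and I'll drop it wherever divided or undivided cells are too sparse. By roughly nine divisions the dye is exhausted, so late differences may look too small.

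Low counts could also mean death or poor homing. That calls for Annexin V, a viability stain and, if this is Th1, CXCR3.

I'll call it reduced proliferation if there is less dilution, with fewer cells across sites and similar apoptosis. More divided cells in the node but fewer downstream would suggest retention, especially if that node keeps filling as controls drain.

Retention is only an inference from one infection model, so I want my own check. Two extra groups, with and without Tregs, will get FTY720 daily from just before challenge. If their spleens have almost no divided responders and the proliferation deficit persists, egress is an unlikely explanation.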